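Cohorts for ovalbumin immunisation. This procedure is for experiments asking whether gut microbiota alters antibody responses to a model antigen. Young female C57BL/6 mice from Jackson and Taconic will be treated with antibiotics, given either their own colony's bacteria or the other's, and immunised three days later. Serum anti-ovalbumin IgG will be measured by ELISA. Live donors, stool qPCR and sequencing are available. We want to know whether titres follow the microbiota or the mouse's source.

Titres can be attributed to a community only if the mice carry it when immunised. Three days after gavage, Jackson females have an incomplete Taconic community. Their stool takes about a week to resemble the donors', compared with a single day of co-housing.

1. Pilot each direction separately in a few recipients for four weeks, with the method and housing you will use. Success one way says little about the other: gavaged Envigo microbiota establishes in Jackson mice, while the reverse fails and the natives rebound. Co-housing cannot be counted on to overcome this, and the outcome of Jackson-to-Taconic transfer after antibiotics isn't established.
2. Sample the pilot on the planned immunisation day and through the response period. Compare donor-specific and native 16S variants with those of untreated mice from both colonies, because replacement may be incomplete. If your hypothesis concerns the ileum, sequence that site. Two weeks in, it is donor-like in co-housed Jackson recipients but still distinct in gavaged ones.
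3. Deplete the main cohort with drinking water containing 1 g/L ampicillin, 1 g/L neomycin and 0.5 g/L vancomycin for seven days. Switch to plain water for one day, so that treatment has ended before donors arrive.
4. Move each recipient into a clean cage with one untreated, age-matched female donor and autoclaved bedding, food and water. Pair the same-colony controls too, so that housing is comparable, and keep all pairs together.
5. Confirm the transfer by composition. Total qPCR load cannot do this, since it recovers about four days after antibiotics with no transfer at all.
6. Where pairing is impossible and donor-like stool is enough, gavage Jackson recipients on two successive days. Put immunisation back by enough to allow at least a week, and sequence first.

Immunise full cohorts only for the directions that establish in the pilot.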